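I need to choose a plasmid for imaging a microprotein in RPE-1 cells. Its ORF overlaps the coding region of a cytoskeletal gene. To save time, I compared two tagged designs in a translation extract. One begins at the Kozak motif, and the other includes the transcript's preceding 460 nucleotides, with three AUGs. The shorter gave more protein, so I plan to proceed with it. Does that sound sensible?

Keep both candidates, because their order may flip once you transfect DNA. An internal ORF supplied with just its Kozak motif can work in an extract yet be skipped by scanning ribosomes in cells, sometimes leaving nothing detectable. Native sequence farther upstream can more than repay the cost of its competing AUGs.

Make one additional design by mutating the three upstream AUGs in the long version, after checking that it reaches the transcript's 5′ end. Hold the promoter, tag and 3′ region constant. Then put all three plasmids into RPE-1 cells and split each harvest between an immunoblot and an RNA measurement, so you can tell poor translation from low transcript abundance. For imaging, choose the design that gives adequate protein there, and include its start-codon mutant to establish that the signal is yours.

Should you later switch to mRNA delivery, repeat the comparison, as the long design's lead may narrow. Too few genes have been examined to predict the size of any gain, and your short version may prove perfectly usable.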